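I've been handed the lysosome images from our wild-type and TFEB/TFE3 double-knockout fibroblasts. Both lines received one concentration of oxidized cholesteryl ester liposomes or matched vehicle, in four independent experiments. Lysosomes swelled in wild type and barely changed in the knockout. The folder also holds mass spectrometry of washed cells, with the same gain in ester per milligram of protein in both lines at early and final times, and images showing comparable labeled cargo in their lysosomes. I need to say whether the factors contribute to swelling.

Could the knockouts simply have missed the lipid? Such cells can internalize less even when fed, which mimics protection and calls for adjusting doses to equalize load. Reports on that deficit conflict, so it needs checking in each pair of lines. Here the ester measurements already agree, and the cargo reaches lysosomes.

I'll use the ordinary equal-dose comparison. I'll average lysosome area per condition within each experiment, fit area = experiment + genotype + treatment + genotype × treatment, and report the interaction with its confidence interval. Reliably weaker swelling supports a contribution after uptake.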